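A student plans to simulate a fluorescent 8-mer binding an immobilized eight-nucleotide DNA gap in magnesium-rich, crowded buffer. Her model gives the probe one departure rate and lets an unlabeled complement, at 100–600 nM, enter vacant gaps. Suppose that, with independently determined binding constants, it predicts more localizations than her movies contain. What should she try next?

The model allows the rival to act only between visits. A rival that also acts during a visit, probably by prying the occupant loose, leaves equilibrium occupancy unchanged but can make events too brief to detect, losing localizations that such a model retains. Her simulated events may therefore be too long. Raising the competitor's affinity could repair the totals while leaving the kinetics wrong.

Complementary oligos in this range can shorten dwell substantially without a designed toehold. Since laboratories report differing outcomes, she should test this directly, measuring dwell and localizations against matched and single-mismatch competitors, including zero. She should then plot reciprocal mean dwell against concentration C and try 1/τ = 1/τ₀ + kC. For illustration, halving a five-second dwell at 600 nM requires k of about 3 × 10⁵ M⁻¹ s⁻¹. Her simulation should use her own fitted k, rather than a slow rate borrowed from long duplexes, along with her detection limit and the reverse exchange that her binding constants require.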